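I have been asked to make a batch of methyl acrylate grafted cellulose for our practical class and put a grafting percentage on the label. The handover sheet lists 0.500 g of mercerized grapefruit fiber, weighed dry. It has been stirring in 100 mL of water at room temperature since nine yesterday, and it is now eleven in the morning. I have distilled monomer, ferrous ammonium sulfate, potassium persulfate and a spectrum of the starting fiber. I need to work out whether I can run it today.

My first question is what state the fiber is in. If it had just come out of a desiccator, I would expect hardly any grafting, since drying probably closes off the sites that mercerization made accessible. But this portion has been in water for 26 hours. It has had the day it needs to swell, so I can run the normal procedure now.

I will keep the fiber in its present water, check that the volume is still 100 mL, and set up the flask with a condenser in the fume hood. The condenser limits loss of volatile monomer. With this arrangement and initiator, I have no reason to fetch a nitrogen line.

Next I will warm it to 40 °C and add the iron salt and persulfate in equal molar amounts. The sheet gives no dose, so I will start at a few millimolar each and record that as a guess. After 10–15 minutes of stirring, I will slowly add methyl acrylate to 0.24 mol/L, which takes about 2.2 mL. Then I will hold the liquid at 55–65 °C for the full two hours, because a cool or shortened run can lose most of the yield.

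The label will have to wait. I need to wash the product with water, Soxhlet-extract it with acetone for 72 hours and dry it, or I would be counting loose homopolymer. A second extraction should leave the mass unchanged.

My percentage will be 100 × (extracted dry mass in grams − 0.500) / 0.500. I will also look for growth near 1735 cm⁻¹ against the starting spectrum, since hemicellulose can produce a band there by itself.

Nothing calls for further pretreatment, so I will switch on the bath.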